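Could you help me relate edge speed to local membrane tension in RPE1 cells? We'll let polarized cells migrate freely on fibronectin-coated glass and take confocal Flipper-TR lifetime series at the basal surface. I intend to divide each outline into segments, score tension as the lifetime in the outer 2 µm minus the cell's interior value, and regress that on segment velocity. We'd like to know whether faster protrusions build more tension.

Your 2 µm scoring band sits on a rim that reads high even where an edge is retracting or actin has been arrested. The score could therefore assign protrusion-driven tension to segments that have none. In polarized RPE1 cells, the gradient you want runs linearly for over 10 µm behind the front, while the rear settles within a few micrometres. Build the regression around that longer feature.

1. Incubate cells for at least 10 minutes with 1 µM probe, without serum. Record at 37 °C, using 485 nm pulses at 20 MHz and 600/50 nm detection, and aim for 10–50 photons in each pixel.
2. Take one frame every 10 minutes. Illumination can halt the very protrusions whose speed you need.
3. Calculate segment velocities from consecutive outlines. Call outward movement above 0.2 µm/min protrusion, and inward movement above that speed retraction.
4. Build inward lifetime profiles for both groups. At each depth use Σ(nτ)/Σn, which weights each pixel's mean arrival time τ by its count n.
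5. Let those profiles determine the score. With rims on both and a continuing fall only behind protrusions, measure deeper than the rim. With no rim, the edge pixels can stay. If both continue falling, as they may in slower cells, try comparing against cells arrested for 30 minutes with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide.
6. For the deeper measurement, first try fitting τ(d) = a + bd, with depth d running from 2–3 to 10–12 µm. Those bounds have not been validated, so set them from your profiles before looking at the correlation.
7. Regress −b on segment velocity, accounting for segments that come from the same cell. Use that relationship to judge whether faster protrusion goes with a steeper tension gradient.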